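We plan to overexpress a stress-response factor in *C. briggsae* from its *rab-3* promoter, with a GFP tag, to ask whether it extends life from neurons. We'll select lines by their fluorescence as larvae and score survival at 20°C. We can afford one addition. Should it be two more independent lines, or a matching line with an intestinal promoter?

Your tissue assignment rests on one selector, inspected early and trusted indefinitely. In unsurveyed conditions, a selector can pick up extra populations and inflate the intended one's importance. Primers for one diatom genus do so in Arctic water, where they also amplify another genus. If your promoter broadens with age, extra lines could all reproduce the same false neuronal credit.

In *C. elegans*, *rab-3* transgenes can express in the intestine from about adult day 5, and a *rab-3p::sid-1* strain can respond to intestinal RNAi. That is grounds for suspicion in your species, so choose the intestinal line. Also image your GFP on days 1, 5 and 10 beside nontransgenic animals. If intestinal expression alone extends life similarly, read the *rab-3* result as neurons, intestine or both until aged animals show otherwise.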